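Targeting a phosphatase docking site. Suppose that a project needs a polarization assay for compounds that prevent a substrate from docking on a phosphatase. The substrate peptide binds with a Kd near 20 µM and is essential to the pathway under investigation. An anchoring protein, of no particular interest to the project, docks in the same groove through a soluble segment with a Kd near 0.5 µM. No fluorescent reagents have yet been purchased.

The usual approach is to label the substrate peptide, but it would remain about 95% free at 1 µM phosphatase, giving little signal. Extra protein makes inhibitors look weaker, and the dye itself may cause precipitation.

Label the anchoring segment instead, because any ligand of that groove can report its occupancy. Verify the tracer's solubility, measure its Kd, and use enough phosphatase to bind half. Keep the substrate peptide unlabeled as the control, requiring it to drive polarization toward the free-tracer value by about 400 µM. Retest hits against substrate docking.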